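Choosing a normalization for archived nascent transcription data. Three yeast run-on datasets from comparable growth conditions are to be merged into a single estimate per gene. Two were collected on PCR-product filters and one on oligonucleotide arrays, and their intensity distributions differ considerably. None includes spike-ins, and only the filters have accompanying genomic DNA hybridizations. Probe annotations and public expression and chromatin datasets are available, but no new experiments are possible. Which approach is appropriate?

Correct each dataset for its own probe biases, then merge on ranks. Quantile normalization alone would match the distributions while preserving gene-specific errors, and without spike-ins the result will be relative in any case.

Remove saturated and cross-hybridizing probes and dubious ORFs, and flag values near background. Divide each filter by its genomic DNA signal, unless that has already been done, and take logs. For the oligonucleotide arrays, adjust log intensities for GC content and take the median of sense probes per gene.

Next, plot each dataset against ORF length, because filter run-on can underestimate long genes even after genomic DNA division. Use public coding-region Pol II ChIP from matching conditions as the reference, since it lacks the labeling step. Convert both assays' log2 values to z-scores over shared genes, and fit each a lowess curve against length (20% span to start), separately for each probe design, such as whole-ORF and 3′ probes. Subtract the run-on curve's difference from the ChIP curve from each run-on score, then restore the original log scale. This preserves the length dependence seen in the reference, which you are assuming is real. Platforms may differ, so skip this wherever the curves agree. Avoid calibrating against mRNA abundance, which would introduce stability effects.

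Average the two filters' percentile ranks first, since they probably share errors, then combine that with the array rank, reporting the spread and number of datasets per gene. If you need fold differences, average median-centered corrected log values instead, after checking that their dynamic ranges are comparable.

Validate against a polymerase dataset not used in the correction, such as NET-seq. If the merge performs worse than the best single dataset, downweight or drop the weakest.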